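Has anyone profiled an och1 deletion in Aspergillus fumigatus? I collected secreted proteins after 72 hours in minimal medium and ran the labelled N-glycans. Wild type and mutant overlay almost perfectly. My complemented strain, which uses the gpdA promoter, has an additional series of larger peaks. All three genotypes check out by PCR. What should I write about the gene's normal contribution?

This pattern arises when an enzyme works but the culture conditions leave it unused. Your gpdA promoter forces expression, whereas the native gene is probably barely expressed in minimal medium. Wild type does make Och1-dependent glycans in Sabouraud broth, so hold off writing.

Regrow the three strains in Sabouraud and minimal medium side by side. Deal with broth glycans by sharing one batch and analysing a fungus-free sample. The normal contribution consists of wild-type peaks that vanish on deletion, return on complementation and are absent from that sample. The gpdA strain may overstate their amounts.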